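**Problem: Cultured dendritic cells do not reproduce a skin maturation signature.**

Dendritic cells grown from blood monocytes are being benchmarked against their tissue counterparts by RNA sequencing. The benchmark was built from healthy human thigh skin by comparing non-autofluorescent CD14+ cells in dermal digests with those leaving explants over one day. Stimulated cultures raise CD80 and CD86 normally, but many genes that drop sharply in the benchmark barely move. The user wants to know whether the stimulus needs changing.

**Likely cause:** The benchmark may be recording a change of cell population. Digestion frees both CD14+CD1c− macrophages and CD14+CD1c+ dendritic cells, but essentially only the latter leave explants. Hundreds of genes distinguish the two, so macrophage transcripts get mislabelled as repressed by maturation.

**Diagnosis:** Sequence CD14+CD1c− cells from a new digest alongside the CD1c+ subset. If the unresponsive genes belong mainly to the CD1c− cells, repair the benchmark before altering the stimulus.

**Remedy:** Rebuild it from CD14+CD1c+ cells at both stages. Start from viable single CD45+HLA-DR+ events lacking CD3, CD19, XCR1 and autofluorescence. Position the CD1c threshold with a fluorescence-minus-one control for each preparation, admitting weakly positive emigrants. Do not substitute Siglec-1 or CLEC10A gates, as both are lower after migration. Allow for low yields.

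**Cautions:** Findings on this split differ between laboratories. Confirm locally that CD1c− cells persist in spent dermis, seldom enter the medium, and remain negative after 24 hours in isolation. Even a corrected benchmark includes effects of digestion and culture.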